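A deadline taken from quick responders makes slow ones look incapable.

Brain barrier cultures made from mouse stem cells need about a week to seal, for unknown reasons. Tested at two days, when many human versions are ready, perfectly capable mouse cultures appear leaky.

Certain Toxoplasma parasites survive the drug atovaquone but grow slowly in it. Survival is counted from the holes they clear in a cell layer, so at the customary endpoint they seem dead. Both tests confuse lateness with failure.

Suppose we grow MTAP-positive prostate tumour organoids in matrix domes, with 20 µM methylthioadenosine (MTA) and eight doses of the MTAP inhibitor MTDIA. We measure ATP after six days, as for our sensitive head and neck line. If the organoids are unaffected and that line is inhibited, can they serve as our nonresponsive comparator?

Match the parts:

- The head and neck line sets the deadline, like human barriers or ordinary parasites.
- Unchanged ATP resembles a leaky layer or an empty well.
- The organoids may be latecomers, making "nonresponsive" a false label.

Prostate lines in ordinary culture can go from no response at six days to nanomolar IC50s at twelve, possibly after temporarily compensating with extra MTAP. Organoids need their own check. Treat parallel sets for 4, 8 and 12 days, refreshing inhibitor and MTA every 48 hours, and compare with MTA-only controls that are still growing. Extend if the IC50 keeps dropping. Accept the comparator only if every curve stays flat.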